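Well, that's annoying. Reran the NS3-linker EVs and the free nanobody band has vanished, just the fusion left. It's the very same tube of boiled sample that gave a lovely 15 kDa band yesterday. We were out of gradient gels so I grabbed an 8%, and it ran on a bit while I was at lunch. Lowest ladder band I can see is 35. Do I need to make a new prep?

No, your prep is almost certainly fine. The nanobody ran off the bottom of the gel. On an 8% Tris-glycine gel, a 15 kDa protein travels at or near the dye front, and if the ladder bands below 35 kDa have gone, your band went with them. The larger fusion stayed behind, just as you saw.

Rerun the same tube:

1. Use a 15% gel, or a 4 to 20% gradient when they're back. A 12% Bis-Tris gel in MES buffer also works well if you can borrow one.
2. Warm the sample briefly to redissolve the SDS, spin it down and load the same amount as yesterday, beside a prestained ladder that reaches 10 kDa.
3. Stop with the dye front about a centimetre from the bottom. Stopping another 8% early won't help much, because it can't resolve that size.
4. If you're blotting, use a 0.2 µm membrane and yesterday's transfer settings, since small proteins can pass through during a long transfer. Check that the 10 and 15 kDa markers are on the membrane before blocking.

Don't use today's gel to estimate cleavage, as it has lost the free product. If the boiled sample is running low, boil another aliquot of the same EVs, and if you only needed to confirm release, yesterday's result still stands.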